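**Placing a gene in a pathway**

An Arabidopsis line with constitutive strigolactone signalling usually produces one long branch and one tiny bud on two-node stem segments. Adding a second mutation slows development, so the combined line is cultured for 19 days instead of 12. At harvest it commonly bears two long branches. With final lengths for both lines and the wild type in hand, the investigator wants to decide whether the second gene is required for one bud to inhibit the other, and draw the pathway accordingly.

The proposed pathway assumes that inhibition has been lost. Two long branches support that assumption only if they elongated at the same time. A dominant branch may instead stop growing, after which its suppressed partner catches up, and in some genotypes this is frequent enough to shift the mean. The extra week does not ensure a comparable stage, since the onset and duration of growth can vary independently.

Establish the order of growth before assigning the gene a role.

1. Repeat the experiment with all three lines, recording each bud's length daily. Include one-node segments to reveal any delay or arrest that occurs without a competitor.
2. Class a bud as active once it gains more than about 2.5 mm per day, confirming that this separates the slow and rapid phases of your curves. Report the percentage of segments with an active bud.
3. Plot upper against lower bud length for each active segment, linking consecutive days. A diagonal track indicates simultaneous growth, and a track along an axis indicates dominance. A track that leaves an axis sharply for the diagonal indicates sequential growth.
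4. Compare the frequencies of these tracks among lines. On length-versus-time curves, check whether second buds started only as the leaders slowed.
5. For active segments, calculate the relative growth index, RGI = longer length / combined length, which runs from 0.5 to 1. Where growth is sequential, graph it by day, since a peak followed by a decline reveals catch-up. Comparing values before the leader stops is a useful supplement, although it is not a validated correction.
6. Report the longest bud's days to activation and maximum growth rate as separate traits.

Predominantly simultaneous growth supports a role for the gene in inhibition between buds. Predominantly sequential growth is consistent with inhibition remaining strong, so the proposed link should not be drawn on this evidence. Why leading branches arrest remains unknown.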